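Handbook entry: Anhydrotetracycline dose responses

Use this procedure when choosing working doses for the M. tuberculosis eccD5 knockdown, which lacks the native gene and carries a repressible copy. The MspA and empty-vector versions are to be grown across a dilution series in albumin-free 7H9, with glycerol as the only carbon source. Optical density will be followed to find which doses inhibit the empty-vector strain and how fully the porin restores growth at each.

Each point on the curve reflects both repression and the strain's response to the medium. In this knockdown with MspA, standard 7H9 levels of zinc or copper each inhibit growth, though iron does not. The strain therefore lags on albumin-free glycerol even at zero dose, making rescue appear incomplete. Wild type with MspA grows normally and gives no warning. Dividing by the zero-dose reading only conceals the inhibited baseline.

1. **Make the base from components, adding neither zinc nor copper.** Leave out the 1 mg/L ZnSO4·7H2O and 1 mg/L CuSO4·5H2O. This step matters most. A base lacking only copper probably remains inhibitory because of its zinc.

2. **Complete the default recipe.** Also omit the 40 mg/L ferric ammonium citrate, sodium citrate and albumin-dextrose. Add 0.5% glycerol and 0.01% tyloxapol. This is the formulation in which rescue is known to be about complete.

3. **Set up both knockdown versions and wild-type controls.** Match starting densities, solvent and antibiotics, using vector-bearing wild type, so that these do not masquerade as dose effects.

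4. **Include zero and 100 ng/mL in the series.** These anchor the curve. Expect the porin strain to grow about as well as wild type at both, and the empty-vector knockdown to be inhibited at 100 ng/mL. Intermediate doses are yours to measure.

5. **Record full curves and compare with wild type in the same medium.** Wild type grows more slowly and plateaus lower here, so a benchmark from standard 7H9 would understate rescue.

6. **If growth is too sparse, try restoring 40 mg/L ferric ammonium citrate first.** The strain tolerates it, but an improvement has not been shown, so compare cultures with and without it.

7. **Choose the working dose.** Take the lowest one that gives maximal inhibition of the empty-vector strain, and report rescue at that dose in the medium without added zinc or copper.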